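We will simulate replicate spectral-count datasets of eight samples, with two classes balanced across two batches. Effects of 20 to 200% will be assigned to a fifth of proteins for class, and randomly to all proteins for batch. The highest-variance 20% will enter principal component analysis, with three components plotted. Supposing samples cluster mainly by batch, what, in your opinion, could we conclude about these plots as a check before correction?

I first ask whether keeping only the highest-variance fifth could discard the batch signal. For that to happen, batch effects would have to lie mainly in low-variance proteins. Here they are assigned to every protein and themselves raise variance, so the filter should retain plenty of them. Even if it mostly selects abundant proteins, those carry batch effects too, and the supposed clustering shows that the signal survived.

Next I wonder how far the result generalizes. With similar effect sizes on five times as many proteins, batch should contribute roughly five times as much variance as class before filtering, though selection may narrow that gap. This is a favourable case for detection. A weak batch effect, or one confined to a few proteins, might not appear in three components.

Because classes are balanced across batches, I would not worry that the batch clusters are class differences in disguise. Class may still separate along the second or third component.

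I would conclude that these plots are a useful check before correction: they reveal a strong, widespread batch effect and correctly indicate that it should be modelled or corrected. I would not infer that class signal is absent, or that a plot without batch clustering guarantees data free of batch effects.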